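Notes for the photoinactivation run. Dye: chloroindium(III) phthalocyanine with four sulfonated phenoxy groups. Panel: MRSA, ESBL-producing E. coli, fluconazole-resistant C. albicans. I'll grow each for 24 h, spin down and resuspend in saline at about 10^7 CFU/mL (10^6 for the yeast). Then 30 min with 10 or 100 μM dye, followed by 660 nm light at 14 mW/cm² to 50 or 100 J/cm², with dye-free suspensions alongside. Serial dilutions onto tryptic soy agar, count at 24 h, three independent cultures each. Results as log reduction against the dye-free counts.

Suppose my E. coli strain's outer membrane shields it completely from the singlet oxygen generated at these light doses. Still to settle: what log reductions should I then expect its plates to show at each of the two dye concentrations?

With singlet oxygen excluded, any fall in the E. coli count would need another route to killing that is absent from the dye-free suspensions. Even a one-log reduction would require that route to kill 90% of the cells.

One candidate is radical photochemistry, producing superoxide and peroxide. However, indium phthalocyanines in aerated solution act mainly by energy transfer to oxygen. This dye is also large and carries four negative charges, so it binds poorly to the anionic cell surface and is unlikely to cross an intact outer membrane. The minor radical yield would arise mostly in the surrounding saline, while modest amounts of peroxide would be handled by the catalases of stationary-phase cells. Substantial killing by this route is unlikely.

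Dark toxicity is another possibility, particularly at 100 μM, and a comparison with dye-free cells would count it as photoinactivation. Yet the indium is tightly held in the macrocycle, and the dye lacks the cationic character that makes some photosensitisers disrupt membranes. A dye-treated sample kept dark would confirm this, but little effect is expected.

Heating also deserves a check, because the exposures last about one and two hours and only the dyed samples absorb strongly. At 14 mW/cm², a rough estimate is a rise of several degrees, perhaps ten in a poorly cooled vessel. From room temperature, that falls well short of the roughly 50 °C needed for appreciable killing.

The expected result is therefore approximately zero log reduction at both 10 and 100 μM, at either light dose. Counts should match the dye-free suspensions at around 10^7 CFU/mL, within plating scatter of roughly 0.2 to 0.3 log, with no meaningful dependence on dye concentration.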